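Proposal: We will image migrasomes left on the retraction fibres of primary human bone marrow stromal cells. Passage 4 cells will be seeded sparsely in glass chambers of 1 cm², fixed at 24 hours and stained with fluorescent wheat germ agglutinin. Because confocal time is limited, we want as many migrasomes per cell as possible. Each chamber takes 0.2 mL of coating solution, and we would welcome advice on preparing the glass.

Review: Overlapping fibre networks often spoil such images, but sparse seeding should keep yours apart. I am more concerned that the target is a product, while the obvious way to choose a surface is by one process that makes it. Whenever a product can arise in two ways, the conditions that favour the familiar way need not give the largest total, because they were chosen without regard to the other.

Here the familiar way is crawling, which points to fibronectin. These cells, however, also draw out fibres and form migrasomes while staying in place, as their edges retract. Choosing for migration would leave you with fewer migrasomes per confocal hour than the cells can supply.

The best surface has to be found by counting. For marrow stromal cells at 24 hours, poly-L-lysine gives more per cell than fibronectin, collagen IV or several laminins, probably because it anchors fibres more firmly. I recommend coating at 5 µg/cm², which means 0.2 mL of a 25 µg/mL solution in each chamber. Image the entire perimeter, since a stationary cell can have fibres on every side. The evidence is limited, so measure the gain against fibronectin at 5 µg/cm², comparing median counts from over 50 cells per coating in each of three independent experiments.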